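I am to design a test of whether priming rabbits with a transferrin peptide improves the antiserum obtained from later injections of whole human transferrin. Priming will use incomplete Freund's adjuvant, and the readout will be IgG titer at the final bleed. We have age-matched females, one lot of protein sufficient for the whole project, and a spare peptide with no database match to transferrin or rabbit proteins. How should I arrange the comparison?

Variation between antigen batches would normally come up first, but a single lot covers every injection.

The tempting arrangement is to set the transferrin peptide against the spare one. That would make my zero point depend on a substance whose inactivity I have merely assumed. Whenever a dummy treatment has an effect, that effect gets booked to the real treatment with its sign reversed.

If the spare peptide held titers down, then, I would see an improvement and add pointless injections to our antiserum protocol. In mice, an unrelated priming peptide can leave the later response to a protein at about a third of its normal level. A clean database search doesn't exclude this, and neither does a blank assay just after priming. Competition for immune resources is only a possible explanation, and for injected rabbits the whole thing is a suspicion that my design should test.

I'll run three groups side by side: transferrin peptide in adjuvant, spare peptide in adjuvant, and adjuvant alone. Only the last lets me separate a rise caused by the test peptide from a fall caused by the control. All will get identical transferrin injections, and I'll also assay the final bleed for antibodies to the spare peptide, since these might emerge late. I'll compare log10 titers using ANOVA and Tukey intervals, treating wide intervals as no answer. Priming goes into the protocol only if the first group comes out above both of the others.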